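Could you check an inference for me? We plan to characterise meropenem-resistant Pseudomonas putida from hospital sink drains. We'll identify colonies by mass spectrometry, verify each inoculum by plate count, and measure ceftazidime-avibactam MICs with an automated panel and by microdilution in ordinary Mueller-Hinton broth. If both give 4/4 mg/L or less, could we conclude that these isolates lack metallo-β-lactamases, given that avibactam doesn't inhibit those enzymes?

Most people would ask whether a light inoculum had lowered the MICs, but your plate counts cover that.

My concern is that you would be declaring an enzyme absent because it failed to act under one set of conditions. A catalyst that draws an essential ingredient from its surroundings can be present and do very little when that ingredient is scarce. A second test in similar surroundings can simply repeat the mistake.

Metallo-β-lactamases draw zinc from the medium, which may contain only about 0.02 mM. At that level, some P. aeruginosa and Enterobacterales with working enzymes test susceptible. The evidence covers few isolates, so for P. putida this is a suspicion. If it holds, you could clear a drain that is really a reservoir of these genes.

Low MICs therefore can't exclude a metallo-β-lactamase, even with microdilution in agreement. Run PCR for VIM, IMP and NDM on every isolate. A susceptible carrier might have a broken gene, so next check activity by carbapenem inactivation with and without EDTA, including known positive and negative controls because you are adapting the method to another species. Sequence the gene if you find no activity. If the enzyme works, repeat the MICs in replicate with and without added zinc sulfate, at several levels from about 0.07 to 0.17 mM, alongside growth controls. A rise would support the zinc explanation, but record the isolate as a producer even if its MIC stays low.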